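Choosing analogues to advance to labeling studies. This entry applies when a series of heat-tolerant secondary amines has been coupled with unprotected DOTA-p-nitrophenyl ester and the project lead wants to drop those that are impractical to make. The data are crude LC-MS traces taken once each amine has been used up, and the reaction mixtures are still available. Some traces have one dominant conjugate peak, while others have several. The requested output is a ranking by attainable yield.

Rank the analogues only after heating any mixtures that contain p-nitrophenyl adducts. These are conjugates with one to three removable groups on the chelator, so scoring them as impurities can eliminate a good candidate.

1. Search each trace for amine + 386.18 + 121.02n (n = 0–3), because this separates recoverable material from true by-products.
2. Hold adduct-containing reactions at 70 °C for 3 hours with stirring to convert the adducts into product. Postpone concentration and acidification, as base should assist cleavage. Try an aliquot if stability is doubtful.
3. Reanalyze cooled samples, since this duration has not been optimized. Where adducts survive, continue with hourly checks unless degradation appears.
4. Cool, evaporate and purify by C18 HPLC (water/acetonitrile, 0.1% TFA). Freeze-dry fractions that are at least 95% pure and lack adducts and metal complexes, so that yields are comparable.
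5. Rank by isolated molar yield. Summing the original UV areas is unreliable because nitrophenyl groups add absorbance.
6. Record the reagent lot, because adduct levels may reflect the batch as well as the analogue.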